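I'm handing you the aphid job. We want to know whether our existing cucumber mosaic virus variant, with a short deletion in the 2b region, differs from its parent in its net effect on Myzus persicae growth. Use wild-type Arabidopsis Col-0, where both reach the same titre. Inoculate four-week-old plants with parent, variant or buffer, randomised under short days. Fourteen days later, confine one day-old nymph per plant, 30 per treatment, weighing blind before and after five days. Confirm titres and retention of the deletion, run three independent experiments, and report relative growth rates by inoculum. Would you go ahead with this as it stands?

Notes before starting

The first thing to settle is whether a 2b deletion just gives a weaker infection. The protein suppresses silencing, so damaging it often lowers accumulation, and aphids would then be responding to different amounts of virus. Here both reach the same titre in Col-0, and titres and the deletion are being confirmed in the experiment. That covers unequal infection and the variant being displaced by its parent.

The 2b reading frame overlaps the end of 2a, so the deletion may alter both proteins, and either could influence plant defences against aphids. The two viruses may also stunt plants differently, changing phloem quality. These would trouble me if I had to assign a mechanism to 2b. I am asked only whether this variant differs from its parent overall, and every such route belongs in that answer. Reporting by inoculum keeps the claim the right size.

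Does the growth measure suit these animals? Relative growth rate assumes that gained mass stays in the individual being weighed. A day-old Myzus nymph will be six days old at the end, generally just short of reproducing, so offspring should not drain the final weight. Starting weights are tens of micrograms, which is ordinary microbalance work, and blinding keeps weighing error from favouring a treatment. Confinement removes host choice, but reduced feeding would still register as reduced growth, which is the outcome wanted.

As for timing, fourteen days allows systemic infection, and short days should keep Col-0 vegetative through the assay, so bolting is unlikely to muddy things. One nymph per plant makes the thirty observations independent, the buffer group shows which way each virus shifts growth, and three separate runs will show whether a difference holds across batches.

I am confident this design answers the question asked, whichever way it falls. I will go ahead as written and sow the first batch of plants.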